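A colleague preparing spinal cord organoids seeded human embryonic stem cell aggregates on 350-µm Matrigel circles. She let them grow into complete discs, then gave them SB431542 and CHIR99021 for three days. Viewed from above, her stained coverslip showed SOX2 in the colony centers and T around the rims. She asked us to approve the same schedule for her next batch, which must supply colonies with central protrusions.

Confined colonies usually develop a SOX2 center and T rim even when they are too crowded to protrude, so her staining cannot validate the schedule. Discs that are complete at induction mostly become domes. She should add 10 µM SB431542 and 3 µM CHIR99021 earlier, when most circles are at least about half covered but still show bare Matrigel. On day three, she should check confocal side views for a localized projection above a flat base. The evidence comes mainly from one line, so she should keep a confluent coverslip for comparison.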